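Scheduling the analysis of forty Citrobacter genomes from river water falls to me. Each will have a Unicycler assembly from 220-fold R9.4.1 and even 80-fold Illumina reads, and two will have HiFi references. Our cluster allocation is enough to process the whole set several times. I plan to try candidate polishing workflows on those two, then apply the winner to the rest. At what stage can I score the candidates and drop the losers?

Computing time would normally be the concern, but our allocation leaves plenty to spare.

Eliminating candidates early assumes that their order partway through predicts their order at the finish. That fails when one stage leaves a conspicuous but removable mess while curing defects that later stages can't.

Medaka behaves like this on Salmonella hybrid assemblies, probably because it repairs repeats while adding homopolymer indels that short reads easily correct. Tens of errors become thousands, yet NextPolish then leaves about six, compared with several dozen on its own. I suspect the same for Citrobacter. If so, an early cut would discard my best workflow and leave extra errors throughout the collection.

I'll schedule the decision after short-read polishing is complete. Both pilot genomes will get one medaka round, with the appropriate basecaller model, followed by four of NextPolish, alongside a version with NextPolish only. No accuracy filter will act on the medaka output. I'll compare the end products with the HiFi references, and if the medaka route wins, as I expect, book it for the other thirty-eight.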